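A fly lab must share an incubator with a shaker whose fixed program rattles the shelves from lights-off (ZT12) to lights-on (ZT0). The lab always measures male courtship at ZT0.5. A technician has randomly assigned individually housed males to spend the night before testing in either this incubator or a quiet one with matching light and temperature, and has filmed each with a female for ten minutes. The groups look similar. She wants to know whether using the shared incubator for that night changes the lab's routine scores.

Begin with how a score arises. A male's courtship index is his time spent courting divided by the time observed. For a quietly housed male tested at time t, write

C = B(t) + e,

where B is the mean at that hour and e is individual variation, averaging zero. Shaking over a window w can act through both lost sleep and mechanical stress. Call their combined effect D, so that

C = B(t) + D(w, t) + e.

Subtracting the means of groups tested at the same hour cancels B and estimates D(w, t). That estimate belongs to one window and one test time, and it does not separate the two causes.

These limits matter when someone wants to know whether sleep loss impairs courtship. Shaking from ZT12 to ZT0 leaves courtship roughly intact, although ZT16 to ZT4 reduces it and 16 hours impairs it severely. An overnight null would then call for a longer or later window. Any deficit would call for a control given the same total shaking over a shorter window ending at the same time.

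Here, however, the shaker's program and the assay hour are fixed. The technician has tested the very exposure her flies will receive, and her decision is the same whichever cause contributes. D(w, t) is exactly what she needs, so the ordinary comparison applies.

1. Score each video blind to housing, dividing seconds of courtship by seconds observed.
2. Calculate each group's mean, standard deviation s and number of males n.
3. Subtract the quiet mean from the shared-incubator mean.
4. Calculate the standard error as √(s₁²/n₁ + s₂²/n₂).
5. Form a 95% Welch interval, approximately the difference plus or minus two standard errors.

If the interval excludes changes large enough to matter, she can use the shared incubator for this routine. If it is too wide to tell, she needs more males on the same schedule.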